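Evidence that something is present exaggerates success whenever success requires more than presence.

After some drug treatments, Leishmania parasites still glow with a fluorescent protein and keep out a dye that marks dead cells. Their cultures nevertheless mostly fail to recover, because neither signal tests the ability to divide. Why some lines recover better is unknown.

Likewise, preparations of human zinc-finger proteins can have a bright tag and the right size, yet select no recognizable sequence pattern from a pool of DNA. The reason is unexplained, but both checks plainly confirm production without testing binding. In each case, failures pass the convenient test.

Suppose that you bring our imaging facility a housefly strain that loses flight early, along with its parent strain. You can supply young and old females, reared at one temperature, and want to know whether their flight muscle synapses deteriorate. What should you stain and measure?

The tempting measurement again records only presence. A labeled nerve, like a glowing parasite or a tagged protein, may lack what its job requires, so tracing it could hide a real decline.

In aging Drosophila mutants that fly poorly, arbors stained with anti-HRP often stay as long or grow longer, while the fraction of boutons retaining Synapsin and dPak falls much more consistently. In houseflies this is only a suspicion, so we recommend a pilot. First confirm that the antibodies label junctions in young flies. Then identify boutons by HRP alone and score the percentage carrying each marker, alongside length and flight, in both strains at both ages. Excess marker loss on undiminished arbors would show that length misleads in your strain too.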